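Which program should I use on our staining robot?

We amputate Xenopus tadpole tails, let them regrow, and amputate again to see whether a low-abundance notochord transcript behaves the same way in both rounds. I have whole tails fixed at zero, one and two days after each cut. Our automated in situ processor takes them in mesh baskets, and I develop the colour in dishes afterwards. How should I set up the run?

Most people would tune one program on freshly cut tails and trust the robot to make the baskets comparable. However, it only standardizes the liquid around the specimen. Each amputation opens the poorly permeable notochord, and wound epithelium closes it off within a day. You could see a pulse of staining after both cuts simply because you opened the tissue twice.

Build the program around the closed stumps.

1. Run pilot baskets of healed tails from both rounds. Try proteinase K at 10 µg/mL and room temperature first. Settle on a concentration and temperature that give notochord signal while sparing the wound covering and blastema.
2. Program a 15-minute digestion for the one- and two-day baskets.
3. Set every PBS wash, with 0.2% Tween, to 10 minutes.
4. After unloading, allow roughly 24 hours in BM Purple containing levamisole. Do not stop these dishes when the fresh cuts look finished, since a few hours without colour tells you little. Stop sooner if the corresponding sense dishes turn dark.
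5. Run zero-day tails on your standard program as positive controls, and put some through the longer one as well. Those may overstain.
6. Add tails from uninjured animals that you fixed first and cut second. Notochord colour with antisense alone shows expression that preceded any wound. You need this check because clean sense baskets say nothing about penetration.
7. Verify any apparent change with a reporter line or with tissue sectioned before hybridization. Sectioning after staining leaves the bias in place. RT-qPCR can check the broad trend, although a stump contains much besides notochord.

Support for these times is qualitative and comes from one laboratory, so your pilot has to establish that they suit the machine and second-round tails. They can recover detection without making access equal, so avoid treating darker baskets as having more RNA.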